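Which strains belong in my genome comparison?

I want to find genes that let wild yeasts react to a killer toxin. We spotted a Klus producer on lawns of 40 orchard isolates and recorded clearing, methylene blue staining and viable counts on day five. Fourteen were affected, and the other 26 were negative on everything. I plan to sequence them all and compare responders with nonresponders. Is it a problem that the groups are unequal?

Group membership matters more. Your three tests measure death or inhibition, so isolates that survive and elongate would land among your "nonresponders" and blur the comparison. Nobody knows how common that is.

Retest with the producer and its toxin-cured derivative side by side. Watch for late, white, raised halos; two weeks is an unvalidated starting point. Even without halos, count elongated versus normal cells near both spots and far away. Give isolates that elongate only near the producer their own category, and reserve "no response detected" for those unchanged in growth, survival and shape.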